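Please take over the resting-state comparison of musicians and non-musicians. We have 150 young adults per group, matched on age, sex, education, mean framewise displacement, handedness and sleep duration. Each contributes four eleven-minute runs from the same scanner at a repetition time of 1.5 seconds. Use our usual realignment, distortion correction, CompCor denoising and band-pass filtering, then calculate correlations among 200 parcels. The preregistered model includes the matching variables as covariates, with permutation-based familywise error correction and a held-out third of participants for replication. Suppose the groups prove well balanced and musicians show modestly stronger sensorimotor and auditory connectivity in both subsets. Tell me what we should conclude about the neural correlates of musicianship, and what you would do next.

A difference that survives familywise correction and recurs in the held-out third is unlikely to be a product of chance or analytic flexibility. Both subsets would inherit any bias in my controls, however. Could two people have identical covariates and still produce different artifacts? Someone who lies still between rare jolts can have the same mean displacement as someone who moves continually. Their motion would enter our passband differently, and I cannot assume that CompCor removes both patterns. Whether musicians favour either pattern is unknown, so this is a risk to check.

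For now I would conclude that musicianship is associated with modestly stronger auditory and sensorimotor correlations, with motion only partly controlled. My next step would be an exploratory reanalysis using the whole displacement trace. I would measure its distribution, the share of variance at slow and fast frequencies, and its persistence over time, then test these for group differences. Several principal components of those measures would join the model, and I would check that motion features no longer predict the residuals. An effect that holds in both subsets would better support a neural correlate, though breathing could still contribute.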